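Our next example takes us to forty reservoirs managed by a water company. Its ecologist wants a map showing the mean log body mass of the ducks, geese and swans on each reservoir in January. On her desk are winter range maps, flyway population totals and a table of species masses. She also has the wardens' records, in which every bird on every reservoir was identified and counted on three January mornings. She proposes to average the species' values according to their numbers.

Weight by abundance, just as she proposes, using the wardens' counts. For each reservoir, average each species' three counts to get n, let t be its log mass, and calculate Σnt/Σn.

Some of you will remember that abundance weights can make a trait map worse. That happens when nobody has counted locally, and we manufacture a density by dividing a species' total population by its range area. The same figure then applies wherever the species occurs, and the wrong birds can end up dominating a place. If true local abundance has little to do with the trait, those errors buy us almost nothing, and giving each species an equal vote usually does as well or better.

But look at what the wardens did. They counted every reservoir she intends to map, in the month she cares about. Her weights are observations of the very birds she wants to describe. If a reservoir holds hundreds of teal and a pair of swans, its mean should sit close to the teal. She can leave the range maps and flyway totals in the drawer.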